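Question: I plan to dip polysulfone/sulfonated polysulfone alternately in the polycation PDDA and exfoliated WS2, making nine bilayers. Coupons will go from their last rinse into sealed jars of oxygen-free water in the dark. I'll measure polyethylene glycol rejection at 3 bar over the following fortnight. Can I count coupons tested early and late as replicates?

Best answer: Most people would ask about oxidation, but your dark, oxygen-free jars largely cover that.

I'd look at the long soak of a newly deposited layer. Adhesion that suffices during preparation can fail in later liquid, changing the surface you measure. Slices of aerogel implant, for example, survive sectioning but slip off ordinary adhesive slides during staining, leaving gaps that resemble resorption. If your film lifts, late coupons could reject less, and you would report lost coverage as poor reproducibility.

That is only a suspicion for WS2, but never-dried MoS2 coatings on this support can peel in water. Partial drying prevents visible peeling, probably by improving contact. Before pooling, dry trial coupons at 60 °C for 10 minutes after the last rinse, and only then immerse them. Don't dry them completely, because a dehydrated support loses permeability. Compare them with undried coupons for floating film, bare patches and rejection before and after storage, and pool only under a treatment that keeps coverage and rejection steady.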